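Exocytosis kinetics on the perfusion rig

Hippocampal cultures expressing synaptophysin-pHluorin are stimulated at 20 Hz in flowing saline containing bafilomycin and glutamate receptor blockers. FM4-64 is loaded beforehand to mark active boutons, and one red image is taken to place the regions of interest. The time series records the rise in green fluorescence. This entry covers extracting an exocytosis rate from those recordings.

1. Identify the signal being timed. FM4-64 destaining can underestimate exocytosis when membrane is retrieved before dye escapes. Here the dye only locates boutons, so no scavenger is needed.
2. Subtract the green baseline and normalize to the plateau. Bafilomycin prevents reacidification, so the rise counts vesicles fusing for the first time.
3. Fit the rise as usual, because pHluorin brightens without any dye having to leave.
4. Revisit clearance only if you begin timing FM4-64 loss. Evidence on retention is mixed, so you would then check against FM2-10, with scavenger flowing for both dyes.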